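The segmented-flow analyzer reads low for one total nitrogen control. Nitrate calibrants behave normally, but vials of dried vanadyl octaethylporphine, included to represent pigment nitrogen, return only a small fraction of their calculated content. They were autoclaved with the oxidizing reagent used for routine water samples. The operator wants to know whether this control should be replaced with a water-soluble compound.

Check the digestion reagent's hydroxide first. Changing controls could hide a weak recipe, because this porphyrin can be oxidized almost completely without being predissolved or irradiated. Too little base is the likely, though unproven, cause.

Repeat with 10 nmol of dried pigment and 1 mL of 0.05 M potassium persulfate in 0.5 M NaOH, sealed and autoclaved for 55 minutes at 120°C. Neutralize before analysis and match the calibrants' matrix. Expect close to 40 nmol of nitrate after blank subtraction. Success with this pure compound does not establish recovery from natural extracts.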